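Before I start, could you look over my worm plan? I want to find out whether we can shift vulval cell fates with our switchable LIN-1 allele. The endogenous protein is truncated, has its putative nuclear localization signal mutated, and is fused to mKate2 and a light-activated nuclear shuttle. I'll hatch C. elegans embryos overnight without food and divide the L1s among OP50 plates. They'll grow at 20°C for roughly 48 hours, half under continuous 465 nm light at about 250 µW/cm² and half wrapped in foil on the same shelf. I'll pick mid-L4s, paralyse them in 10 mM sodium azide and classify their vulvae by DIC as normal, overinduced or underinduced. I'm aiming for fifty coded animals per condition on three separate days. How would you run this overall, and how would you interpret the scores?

LIN-1 restrains vulval induction, so excluding it from the nucleus in darkness should give excess induction. Light should restore nuclear repression, and a truncation that removes MAP kinase regulation could push this as far as underinduction.

Light-activated shuttles were developed in cultured cells and rely on light reaching the protein. Worm larvae are transparent and supply the flavin cofactor, so the approach should transfer. The dose of 250 µW/cm² may activate only part of the pool, but it spans the fate decision in late L2 and L3. It is far below intensities that acutely harm worms and delivers only about 7 mW to a small plate, so appreciable heating is unlikely. Light and azide during mounting come too late to change fates.

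Routine L4 picking relies on the pale vulval crescent of normal animals, which underinduced worms may lack. This is easily accommodated by picking on size and confirming stage from the gonad arms under DIC.

The plan can be run as written, with wild-type worms under both conditions, temperature checked at the plates, and harvest timed by stage. A single normal invagination from P5.p to P7.p, comprising 22 cells, is normal. Extra invaginations from P3.p, P4.p or P8.p indicate overinduction, while fewer than three induced precursors indicate underinduction. Mixed patterns should be noted separately. Less overinduction and more normal or underinduced animals in light, with wild type unaffected, would show that the allele shifts fates. Partial penetrance is expected, and no shift would call for checking nuclear mKate2 before rejecting the allele.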